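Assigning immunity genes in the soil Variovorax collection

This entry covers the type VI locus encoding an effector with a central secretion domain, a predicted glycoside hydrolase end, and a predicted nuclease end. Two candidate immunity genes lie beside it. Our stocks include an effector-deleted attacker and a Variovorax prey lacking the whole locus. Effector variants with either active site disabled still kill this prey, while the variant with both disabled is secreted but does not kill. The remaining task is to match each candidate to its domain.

Use ordinary self-competition for this locus. That approach fails when the producer's species resists a delivered domain despite lacking immunity, because the matching immunity gene then has nothing visible to prevent. Such cases need a susceptible second species and an attacker without its other antibacterial effectors. Here, either active site is sufficient to kill kin, so both activities can be scored in the prey we have.

1. Start with the stocked attacker and leave its other effectors in place. The prey retains immunity to them, so they will not obscure the result.

2. Introduce an empty vector, the full effector, or either single-domain truncation. Keep the entire secretion domain in each construct, since delivery depends on it. Include a secretion-deficient attacker to define survival without delivery.

3. Verify secretion of each construct and restoration of killing by the full effector. A truncation that is never exported cannot tell you anything about protection.

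4. Prepare four prey strains carrying an empty vector, the first candidate, the second candidate, or both. The single genes test specificity, and the combination tests whether they account for all protection.

5. Compete every attacker against every prey, beginning with four attackers per prey cell for four hours on agar. Adjust until the full effector clearly separates from the empty vector on unprotected prey, because rescue is measured within that gap.

6. Recover the prey on selective plates and compare log-transformed counts across independent replicates. The log scale makes fold changes in survival comparable.

7. Assign a pair when one candidate protects against a truncation and the other does not. Check that protection from the full effector requires both genes, as expected when both domains act on the prey.

Once both pairs are resolved, record the assignments. No foreign prey panel is needed to complete the map.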